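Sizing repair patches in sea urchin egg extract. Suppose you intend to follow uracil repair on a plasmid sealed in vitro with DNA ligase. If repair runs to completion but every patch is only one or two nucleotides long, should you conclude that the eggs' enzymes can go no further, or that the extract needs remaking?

Ligase-sealed plasmids are relaxed, and relaxed DNA can mask long patches. In Xenopus egg extract, negative supercoiling can push about two-thirds past that apparent ceiling, possibly by changing how proteins gather before incision. To see whether urchin extract responds too, supercoil half your preparation with gyrase and mock-treat the rest. Purify both, verify them on a chloroquine gel, and repair them fully at equal DNA and extract concentrations. Keep your present extract for this test, and report both forms if they differ by more than replicates do.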